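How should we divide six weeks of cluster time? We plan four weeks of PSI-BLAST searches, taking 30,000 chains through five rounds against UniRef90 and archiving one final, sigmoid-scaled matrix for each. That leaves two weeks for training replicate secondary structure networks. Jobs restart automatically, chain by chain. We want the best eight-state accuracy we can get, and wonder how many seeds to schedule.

Best answer: Interruptions usually threaten a schedule like this, but your automatic restarts cover them.

Before counting seeds, notice that most of the budget goes on repeating a step whose intermediate outputs you throw away. That assumes each repeat improves the product. When repetition draws in progressively less similar material, it can instead make the product less faithful to the original.

Rounds 3 to 5 bring in distant proteins whose local structure may not match your chain's, probably muddying its profile. You could be paying weeks to lose two or three points. Every seed would share that handicap, so close agreement among replicates would never reveal it.

Rounds 1 and 2 stacked can beat later profiles, but reports conflict, so give the first week to a pilot. Run a subset through five rounds with `-save_each_pssm -save_pssm_after_last_round` and `-out_ascii_pssm`. Archive raw log-odds, which may slightly outperform sigmoid scores and can always be transformed later. Compare each round with the 40-column early stack, and raw with scaled inputs, using perhaps five seeds and bootstrapping over validation chains. If the stack matches or beats the rest, run the remaining chains with `-num_iterations 2`, and give the freed time to training replicates.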